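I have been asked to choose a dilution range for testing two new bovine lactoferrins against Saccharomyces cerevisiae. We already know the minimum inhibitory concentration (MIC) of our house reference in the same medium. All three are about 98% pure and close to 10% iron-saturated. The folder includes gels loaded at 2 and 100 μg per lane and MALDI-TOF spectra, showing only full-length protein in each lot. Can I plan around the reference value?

My first thought is that equal purity and equal iron saturation should give roughly equal potency. That reasoning fails when products differ in fragment content. A fragment-rich dairy powder can be around 16 times as potent as intact protein with similar free binding capacity, probably because some fragments are strongly antifungal. If I had only certificates or lightly loaded gels, I would need to profile the lots, and a difference would lead me to vary source and iron separately.

Here the 100 μg lanes would have exposed minor fragments, and the spectra agree that the protein is intact. That includes the reference, so I am comparing like with like. I have no reason to add depleted and loaded portions just to choose a range.

I will plan around the reference MIC. I will correct the stocks for protein content and run twofold dilutions down from 1,024 μg/ml, since intact lactoferrin tends to be weak, making sure that the series brackets the known value. The reference goes on the same plate, along with growth and sterility controls. I will treat a one-well difference as inconclusive.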